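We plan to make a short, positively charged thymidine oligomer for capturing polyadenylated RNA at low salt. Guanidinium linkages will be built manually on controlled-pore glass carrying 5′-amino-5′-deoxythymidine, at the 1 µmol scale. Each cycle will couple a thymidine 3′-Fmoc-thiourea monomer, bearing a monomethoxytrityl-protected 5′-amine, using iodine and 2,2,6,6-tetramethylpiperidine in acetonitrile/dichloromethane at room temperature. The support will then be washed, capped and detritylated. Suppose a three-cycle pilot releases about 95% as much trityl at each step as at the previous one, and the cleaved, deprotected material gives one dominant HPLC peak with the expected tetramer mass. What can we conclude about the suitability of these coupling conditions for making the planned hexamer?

The pilot has made three linkages, and the hexamer needs five. If each proceeds at 95%, about 86% of chains reach the tetramer and about 77% reach the hexamer. The question is whether anything makes that small extrapolation unsafe.

Iodine activates the thiourea, but it is also an oxidant and an iodinating agent. Thymine already carries a methyl group at its most vulnerable ring position, and substantial iodination or oxidation would have changed the product's mass. The acid generated during coupling could remove trityl early and allow double additions, but the base should absorb it, and longer products do not dominate your chromatogram.

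Tetramethylpiperidine is itself a secondary amine, so it could strip Fmoc from linkages already made. Exposed guanidines might then be acylated during capping or become branch points. This is the most plausible concern, because final deprotection would hide the Fmoc loss itself. However, the base is very hindered, and the first linkage has already passed through two further cycles. Lasting caps or branches would alter the mass, while Fmoc loss with no consequence leaves you the molecule you wanted.

Capping could also block a chain permanently, but that would lower the next trityl release and is already counted in your 95%. Detritylation acid is mild toward thymidine, and there are no purines to lose. Trityl readings alone cannot prove the right linkage formed, but the dominant peak with the correct mass supplies independent support.

Finally, the glass can retain cationic material, and cleavage can damage a product. The tetramer has survived that treatment, and two more charges are more likely to affect recovery and retention time than coupling.

I would conclude that the conditions are suitable and make the hexamer with them unchanged, expecting roughly three quarters of the chains to be full length, with a lower isolated yield. Keep following trityl release, and confirm the purified product's mass. I am quite confident about the synthesis, although capturing RNA at low salt is a separate property that this pilot has not tested.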